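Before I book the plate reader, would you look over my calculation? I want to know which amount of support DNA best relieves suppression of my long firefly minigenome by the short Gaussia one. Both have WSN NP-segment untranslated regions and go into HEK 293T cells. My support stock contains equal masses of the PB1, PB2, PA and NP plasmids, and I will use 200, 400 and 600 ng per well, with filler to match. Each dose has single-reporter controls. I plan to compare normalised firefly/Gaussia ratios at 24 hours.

Your calculation suits this experiment. The ratio gives a false impression of recovery when polymerase is increased and NP is left behind, because balance then improves while expression falls. Your stock contains all four plasmids, so every step raises NP in proportion to polymerase. With these cells and reporters, the ratio follows raw firefly through that kind of titration.

Go ahead and book the reader. At each dose, divide the co-transfection firefly/Gaussia ratio by the single-transfection ratio, and use the amount of stock that gives the highest value.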